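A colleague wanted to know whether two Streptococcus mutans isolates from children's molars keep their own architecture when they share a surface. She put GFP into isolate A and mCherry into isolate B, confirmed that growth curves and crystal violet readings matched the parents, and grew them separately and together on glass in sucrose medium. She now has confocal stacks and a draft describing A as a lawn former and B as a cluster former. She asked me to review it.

Giving each isolate one color and checking growth and biomass is customary, but it leaves isolate and label inseparable. An mCherry construct can make one clinical isolate aggregate while leaving another unchanged, so B's clusters may come from its construct. Her checks cannot exclude this, because the same amount of biofilm can lie flat or stand in heaps.

I recommend the following work before she keeps that description.

1. Make A-mCherry and B-GFP, so that both isolates exist in both colors. Seeing each version alone is the most important addition.

2. Grow the four labeled strains and both unlabeled parents separately, in at least three independent experiments.

3. Apply one spectrally separate counterstain to all six, include fluorescent dextran to show glucan, and take stacks at five or more sites per sample. Compare lawn or aggregate form, coverage, aggregate size and thickness.

4. Reject any strain that consistently differs from its parent by more than replicates differ. Where two versions disagree, the parent decides, since GFP is not automatically harmless.

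5. Choose colors from the strains that pass. If only B-mCherry fails, use A-mCherry with B-GFP, and leave the original mixture out of every average. If all pass, grow both reciprocal mixtures and confirm that the pattern follows the isolate. If no valid pair remains, change the reporter or vector.

6. Grow the chosen strains alone and mixed 1:1 at the same total inoculum. Measure each isolate's height, volume per area and overlap with its partner, using side views as well as projections. Compare each with the identically labeled strain grown alone.

Her description may prove correct. Evidence for this artifact is thin, its frequency is unknown, and a resistance marker could be responsible instead of the protein. The parent comparisons and reciprocal mixtures are reasoned precautions that let her check her own strains.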